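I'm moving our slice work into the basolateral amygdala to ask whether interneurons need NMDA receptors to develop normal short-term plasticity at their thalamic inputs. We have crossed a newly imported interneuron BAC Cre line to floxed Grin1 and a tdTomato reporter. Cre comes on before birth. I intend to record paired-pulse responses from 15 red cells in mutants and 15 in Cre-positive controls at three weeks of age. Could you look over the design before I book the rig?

Begin with a pilot to learn how many red cells actually lose NMDA current. Fluorescence reports recombination at the reporter locus, and early Cre expression does not guarantee receptor loss. In hippocampal neurogliaform cells, Nkx2.1-Cre removes nearly all the current, yet Htr3A-Cre with the same allele leaves only about a quarter null and half in the control range, with no gain by the third week. Those rough figures cannot predict your line.

With GABA receptors blocked, measure peak AMPA current at −70 mV. Block AMPA receptors, keep the stimulus unchanged, and measure peak NMDA current at +50 mV. Divide NMDA by AMPA, confirming a subset with AP5. Take your cutoff from the lowest ratio in amygdala controls of matching age and lineage.

If loss is uniform, keep your design. Otherwise, divide 15 by the fraction below the cutoff to get your recording target, and measure the ratio in every cell. Analyze paired-pulse responses separately above and below the cutoff, because pooling dilutes the effect. The red cells that escaped then provide controls within the same slices.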